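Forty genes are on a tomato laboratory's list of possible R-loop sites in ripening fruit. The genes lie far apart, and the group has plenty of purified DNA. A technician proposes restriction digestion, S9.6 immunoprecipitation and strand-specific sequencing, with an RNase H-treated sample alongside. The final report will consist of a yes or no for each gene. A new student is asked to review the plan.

**1. When does restriction digestion mislead?**

It misleads when peak edges are read as R-loop boundaries, because most fall at restriction sites. Boundary work calls for mung bean nuclease (5 U per 100 µl, overnight, 37 °C), which cuts junctions and largely preserves hybrids. Substituting S1 can shift the edges.

**2. Does that concern apply here?**

It does not. The report records only presence at widely separated genes, which broad peaks can establish.

**3. What should the student recommend?**

The technician should proceed as proposed, scoring genes positive where enrichment disappears after RNase H treatment.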